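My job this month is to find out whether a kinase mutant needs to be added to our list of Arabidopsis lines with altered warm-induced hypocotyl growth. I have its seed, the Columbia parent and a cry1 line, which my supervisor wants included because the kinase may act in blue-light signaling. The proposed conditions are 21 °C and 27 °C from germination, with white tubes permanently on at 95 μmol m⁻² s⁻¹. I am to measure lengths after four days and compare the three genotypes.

I need to think first about what Columbia will do. In continuous light this bright, with no cool start, it will gain only about a fifth in length. A mutant that had lost the response would look almost the same. CRY1 is responsible for much of that restraint, so the cry1 line should respond strongly. These conditions could therefore reveal an enhanced response while hiding a reduced one.

I'll begin with a pilot under our tubes, using both temperatures at 95 and at 10 μmol m⁻² s⁻¹. Since our interpretation depends on cry1, it goes in beside Columbia. On day four I'll measure the hypocotyls and express the warm-minus-cool difference as a percentage of the cool mean. Columbia should gain around 150% in the dim light.

If Columbia responds strongly at 95 after all, I'll keep the setup. Otherwise I'll use 10, treating it as a serviceable value. Should my supervisor require bright light, I'll retest at 100 with four days at 21 °C, then move half the plates to 27 °C for four more. Eight-hour days are my other bright option.

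I mustn't carry my prediction for cry1 across those setups. At 10, or at 100 after a cool start, it shows a smaller percent response than wild type. That reversal rests on a single allele, so I'll see what our own line does. CRY1 might promote the response there, but a tall baseline or a limit on growth could also lower the percentage. If the kinase mutant also gives a low percentage, that alone won't put it in the same pathway.

For the main comparison, I'll grow all three genotypes together and plot their actual lengths beside the percent increases. The legend will give intensity, schedule and day length.

I'll sow the pilot next, and the kinase seed can wait until I have conditions in which Columbia responds well.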